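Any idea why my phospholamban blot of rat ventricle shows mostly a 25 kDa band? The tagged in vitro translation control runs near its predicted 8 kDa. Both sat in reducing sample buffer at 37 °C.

That is almost certainly the phospholamban pentamer, which is the normal result for ventricle. Five subunits of about 6 kDa associate through their transmembrane helices, and the complex survives SDS and reducing agent at 37 °C. Your control probably stays monomeric because it is dilute and was not assembled in a native membrane, although the tag may also contribute.

To confirm it, split one lysate in buffer containing at least 2% SDS, keep half at 37 °C and boil half for 5 minutes just before loading. Run them on a 15% or Tricine gel and transfer briefly to 0.2 µm PVDF to retain the monomer.

- If the signal shifts to about 6 kDa, slightly below your tagged control, you have your answer. Faint intermediate bands are partly dissociated oligomers.
- If it only partly shifts, load less protein and run it straight after boiling, since pentamers can reassemble on cooling.
- If it does not move, check for immunoglobulin light chain with a secondary-only blot, as anti-mouse secondaries can recognise rat IgG in tissue. A rat-adsorbed secondary fixes that. If that blot is clean, try a second phospholamban antibody.

For total phospholamban, boil all samples identically and quantify the monomer once the pentamer has gone. To compare pentamer and monomer, keep your present preparation and report both bands.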